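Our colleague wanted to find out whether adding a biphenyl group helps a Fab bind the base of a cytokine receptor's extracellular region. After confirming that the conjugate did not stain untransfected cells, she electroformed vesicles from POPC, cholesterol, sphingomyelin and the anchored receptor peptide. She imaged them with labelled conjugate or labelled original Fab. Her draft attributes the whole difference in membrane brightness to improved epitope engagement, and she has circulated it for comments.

The attribution is premature, because the biphenyl group could produce that brightness with no peptide present. Untransfected cells do not settle the matter. They carry a glycocalyx that probably keeps the conjugate away from their lipids, whereas her vesicles are exposed. Their cholesterol is likely to make direct adsorption worse, despite tightening the packing.

The essential revision is to repeat the work on PEG-coated vesicles shown to be blank without peptide.

She should first prepare peptide-free batches with 0, 1, 2, 3, 4 and 5 mol% DSPE-PEG2000, splitting the remainder 2:2:1 among POPC, cholesterol and sphingomyelin. At 3 mol%, those shares are 38.8, 38.8 and 19.4 mol%, with a trace of dye taken from the POPC share. Each batch should receive conjugate or original Fab at the working dose, for instance 250 nM for 15 minutes. For no fewer than 20 vesicles per condition, she should calculate equatorial membrane intensity over background, which equals 1 when nothing detectable binds. The right formulation has just enough PEG to bring the conjugate down to the original Fab's baseline, probably 2–3 mol%.

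She can then mix the receptor peptide into those lipids in organic solvent, at 1:250 peptide to lipid, and electroform again. Both Fabs should be tested on this preparation, a peptide-free one and one whose critical contact residues are alanines. Her interpretation holds if signal is confined to the intact epitope, mirroring transfected and untransfected cells.

I would also request epitope-bearing PEGylated POPC vesicles, titrated separately because they may require about 5 mol%. If the original Fab binds there but not in the cholesterol-rich mixture, restricted access is a plausible reason, and reconstitution need not have failed.

Finally, these amounts are provisional, as they rest on two aromatic derivatives of a single Fab. Even with clean controls, the draft should not claim to prove a role for the glycocalyx or to reproduce affinity on cells.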